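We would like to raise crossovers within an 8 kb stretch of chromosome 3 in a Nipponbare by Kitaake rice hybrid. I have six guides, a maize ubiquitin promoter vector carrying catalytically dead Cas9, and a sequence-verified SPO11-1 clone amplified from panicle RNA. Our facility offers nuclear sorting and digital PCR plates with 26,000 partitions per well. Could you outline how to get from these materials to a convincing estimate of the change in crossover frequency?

Most people would put that clone straight into the vector. However, it lacks introns, and in rice such a fusion can fail to replace native SPO11-1, making stimulation unlikely.

1. Amplify SPO11-1 from genomic DNA and fuse that to dCas9.

2. Introduce it into callus from seeds of a spo11-1 heterozygote. Identify homozygous nulls, and proceed only if they regain fertility relative to dCas9-only plants and contain uncleaved fusion in their anthers.

3. Generate many hybrid events, allowing for perhaps a hundred. Check protein length, each of the six guides and ChIP-qPCR enrichment.

4. Type your best event, a wild-type hybrid and mixed Nipponbare and Kitaake pollen together. The mixture measures spurious recombinants, which may be as common as genuine ones. Load 1,000–2,000 nuclei per well and expect to genotype a fifth.

5. Using rates per genotyped nucleus, report event/wild type and (event − mixture)/(wild type − mixture), propagating error from every count.

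An active fusion may still do nothing here, as outcomes differ among laboratories. Verify any gain in heterozygous descendants against guide-free siblings carrying the fusion.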